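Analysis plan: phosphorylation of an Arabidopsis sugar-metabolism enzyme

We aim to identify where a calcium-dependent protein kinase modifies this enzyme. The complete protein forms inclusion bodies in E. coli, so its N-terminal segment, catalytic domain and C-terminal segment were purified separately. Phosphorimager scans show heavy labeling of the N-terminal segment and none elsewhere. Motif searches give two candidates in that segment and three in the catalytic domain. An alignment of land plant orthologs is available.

The catalytic domain will be classified as unresolved. Bacterial misfolding can conceal sites that label efficiently in a smaller construct, so excluding blank domains would bias the map toward flexible sequence. The frequency of such misses is unknown, and we will test for one directly.

Each catalytic-domain cluster will be represented by a fragment of about 200 residues and a nested fragment of about 120. Boundaries may fall within the domain, preferably in predicted loops, and will preserve each motif's flanks. Solubility will be logged. Reactions will contain calcium, with kinase-dead, tag-only and substrate-free controls.

Labeling will be calculated as (band signal minus background) divided by moles of substrate. A region will count as positive when any covering fragment gives repeatable, kinase-dependent labeling. It will count as provisionally negative only after short, soluble constructs fail.

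Conserved sites from all positive regions will enter mutagenesis with equal priority, whatever the N-terminal signal. Because truncation may create artificial access, assignments will be checked in enzyme recovered from leaves. Function will be assessed by complementing null plants with alanine and glutamate variants.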